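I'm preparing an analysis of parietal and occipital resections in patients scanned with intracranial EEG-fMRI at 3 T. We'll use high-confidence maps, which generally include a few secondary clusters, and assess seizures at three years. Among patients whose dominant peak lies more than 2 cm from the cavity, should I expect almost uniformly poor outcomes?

Your distance rule defines a group by one property while letting its members differ in another. If only some carry the effect, the others drag the total towards zero. Gene editing of plasmids in fish embryos offers a comparison: it looks weak in total DNA, probably because edited nuclear plasmid is extracted together with cytoplasmic plasmid that escaped editing.

Your total includes operations that missed every cluster and operations that caught a secondary one. The latter often succeed, possibly because signal loss around contacts made an important region look minor. You may therefore see a substantial minority of good outcomes, and wrongly decide that even a complete miss means little.

Overlay all significant clusters on each cavity. Expect poor outcome only where none was resected. Where a weaker cluster was removed, withhold a prediction however distant the maximum is, and do likewise where surgery merely clipped the main cluster. Published experience is uneven, so check outcomes in these groups separately, and repeat the classification at other thresholds.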